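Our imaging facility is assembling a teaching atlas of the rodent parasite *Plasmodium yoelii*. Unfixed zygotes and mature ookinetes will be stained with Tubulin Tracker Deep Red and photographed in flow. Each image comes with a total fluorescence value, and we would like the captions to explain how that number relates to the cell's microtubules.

Dye must enter before binding, so roughly, signal = background + access × polymer. With access near zero, even plentiful polymer disappears. In *P. berghei*, this seems to explain why intact 4-hour zygotes label while 24-hour ookinetes scarcely do.

It follows that access must be raised: apply 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain. Only some cells respond, so access remains unknown and brightness cannot yield polymer content. Caption patterns and labeled fractions instead.

Outcomes are mixed between labs, and *P. yoelii* needs its own test, so compare ookinetes with and without treatment.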